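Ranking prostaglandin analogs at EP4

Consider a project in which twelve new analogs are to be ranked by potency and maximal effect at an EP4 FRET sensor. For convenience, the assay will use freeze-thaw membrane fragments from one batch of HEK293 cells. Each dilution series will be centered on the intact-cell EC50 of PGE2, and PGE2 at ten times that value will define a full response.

The FRET signal arises directly from receptors changing shape as agonist binds. Although it is unamplified, its EC50 depends on the preparation: PGE2 is about 25-fold less potent in fragments. The proposed reference would then be submaximal and inflate the analogs' apparent effects.

Because laboratories differ in what they find, verify the reference locally. With buffer, albumin and instrument matched, give cells and fragments ten times the intact-cell EC50, then a saturating dose, and divide the first response by the second. Cells should reach about 90% or more, and extra PGE2 should add nothing in either sample. Nearly flat fragments call for inspection of raw baselines.

Why does potency fall? At EP4, it is at least partly because affinity falls. The cause of that weaker binding is unknown, and avoiding detergent, matching ions or supplying ATP and GTP does not prevent it.

Keep the range if both samples reach about 90%. If fragments respond but fall short, fit a PGE2 curve across 0.3 to 1,000 times the intact-cell EC50, use its plateau as the reference, and rank the analogs from their own full curves in fragments.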